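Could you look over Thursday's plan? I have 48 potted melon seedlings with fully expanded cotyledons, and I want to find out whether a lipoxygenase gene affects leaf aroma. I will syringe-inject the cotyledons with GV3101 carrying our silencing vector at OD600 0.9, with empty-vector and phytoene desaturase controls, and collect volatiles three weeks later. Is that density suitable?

Yes, it is. The time to dilute is when germinated bottle gourd seeds are soaked for a day, because far fewer seedlings are silenced at OD600 1.0 than at 0.4. Your melons are already growing and will receive the bacteria through a syringe, so that problem does not apply. For cotyledon injection, 0.8–1.0 is the usual range.

Match the density across all three groups, watch for bleaching in the marker plants, and check the lipoxygenase transcript in the leaves you sample. Go ahead on Thursday at 0.9.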